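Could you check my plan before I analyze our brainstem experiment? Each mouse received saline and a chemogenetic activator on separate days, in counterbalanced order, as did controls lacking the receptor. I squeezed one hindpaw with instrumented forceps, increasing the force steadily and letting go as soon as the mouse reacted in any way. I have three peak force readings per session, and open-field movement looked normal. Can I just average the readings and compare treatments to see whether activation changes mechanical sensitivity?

Each of your readings arises when a rising force reaches the level that first provokes a reaction. The squeeze ends there, so the number is a threshold, and your planned analysis suits it.

Pinch data become ambiguous when a clip stays on for about a minute and only licking is scored. A strongly responding mouse may spend that minute shaking its paw, lick less, and appear to be in less pain. That design calls for timing shaking and continuing after removal. You released at any reaction, so an unscored behavior had no chance to take the place of a scored one.

Go ahead and average the three readings within each session. Subtract each mouse's saline mean from its activator mean, and plot the paired values. Then compare those differences between receptor-expressing mice and controls, reporting the estimate and its confidence interval. This separates circuit activation from effects of the drug itself.

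A larger drop in force in the receptor-expressing mice indicates increased mechanical sensitivity. State the conclusion in terms of response threshold, since that is what you measured.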